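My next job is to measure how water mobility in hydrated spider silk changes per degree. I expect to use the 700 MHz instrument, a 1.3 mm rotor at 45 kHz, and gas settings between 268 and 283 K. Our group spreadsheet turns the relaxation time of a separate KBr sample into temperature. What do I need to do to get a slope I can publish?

A rushed slope could carry a scale error that I'd never notice. In this sort of setup, KBr T1 can reproduce the set-point span while giving half again the span of the bromine shift. The absolute readings can also be some 10 K apart. Results aren't consistent among labs, so I need evidence from our probe and can't borrow a correction.

I'll record T1 and shift together at 268, 275 and 283 K after equilibration, at low speed and at 45 kHz, then redo 268 K for drift. My shift anchor must be a known temperature independent of T1, or the comparison becomes circular. The spreadsheet stays if both the temperatures and the spans agree closely enough.

If they don't, I'll go over the referencing and fits, then spin neat methanol in that probe at the same settings, speed and flow. Its peak separation Δ in ppm gives kelvin through T = 409.0 − 36.54Δ − 21.85Δ². I'll provisionally use whichever span it supports and describe the disagreement. If nothing pairs up, I'll calculate the slope on each scale and publish the range.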